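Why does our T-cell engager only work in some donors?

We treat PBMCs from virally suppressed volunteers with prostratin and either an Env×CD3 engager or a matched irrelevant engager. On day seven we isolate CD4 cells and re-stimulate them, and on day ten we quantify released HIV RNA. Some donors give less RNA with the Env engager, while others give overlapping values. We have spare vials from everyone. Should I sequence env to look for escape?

Your numbers come from cells that have been stimulated twice, and the first stimulation can change their response to the second. In some donors, a PKC agonist such as prostratin lowers that response by itself. Both of your arms would share the drop, which may leave little for the engager to remove.

Before sequencing, thaw cells from everyone and repeat the experiment with replicate vehicle (V) and prostratin-only (A) cultures beside the irrelevant (C) and Env (T) arms. Keep antiretrovirals present and re-stimulate the same number of live CD4 cells from each.

Choose a cutoff based on replicate variation without looking at T, then flag donors whose A/V falls below it. Verify that C resembles A and sits comfortably above your quantification limit. Compute 100 × (1 − T/C) using medians, and rank-test T against C.

Overlap in a flagged donor cannot settle whether the engager kills. Overlap in an unflagged donor with ample signal is a better reason to investigate escape. Support for this grouping is limited, so show both groups and the pooled result, excluding nobody.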